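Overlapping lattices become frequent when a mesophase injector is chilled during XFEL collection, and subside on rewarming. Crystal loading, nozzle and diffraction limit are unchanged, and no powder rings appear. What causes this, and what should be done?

The likeliest cause is a thicker stream at the beam. Chilled mesophase can stiffen, extrude wider and form lumps under the pulses instead of breaking off, so each pulse crosses more crystals despite the same nozzle and loading. Reversibility, unchanged resolution and the absence of rings argue against crystal damage or frozen lipid.

Lipids may differ, so compare warm and cold stream video and consecutive diffraction frames to separate the possibilities. Film with the beam on and average dozens of widths, since lumps come and go.

1. A wider or lumpy stream with more hits and diffuse background confirms thickening. If indexed yield has fallen, raise the sheath gas gradually, or fit a narrower nozzle if crystal size and pressure allow.
2. Curling means the beam may cross the stream more than once. Clean the tip, retune the gas and probe the straight section nearer the nozzle.
3. Similar orientations in successive frames indicate slow or stop-start extrusion. Let the pressure settle, increase the flow and discard repeat exposures, which may be damaged.

If the stream keeps flowing, even with lumps, keep collecting and use multi-lattice indexing (--multi in CrystFEL). Two or three lattices per image are often usable, so judge by indexed lattices per minute, which may have improved even though a smaller fraction of hits index.

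If overlaps still defeat indexing and hits exceed about 63%, where Poisson statistics put the peak single-crystal yield, dilute up to twofold with blank mesophase made with the same precipitant. Failing that, run at the warmest temperature the sample tolerates.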